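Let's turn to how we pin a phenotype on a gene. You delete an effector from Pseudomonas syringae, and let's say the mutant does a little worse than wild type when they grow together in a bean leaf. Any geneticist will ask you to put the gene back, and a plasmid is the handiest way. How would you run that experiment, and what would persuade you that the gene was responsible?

Most of you would harvest as soon as the defect is visible, around day 4. You would see no rescue, and you would start blaming your clone, polarity or a second mutation. But in this assay, plasmid rescue arrives later than the defect. Expect nothing detectable at four days, partial recovery at most at seven, and much or all of the deficit made up at fourteen.

Why? Perhaps the plasmid gives the wrong dosage or expression early on. Perhaps its cost hides the benefit while cells divide quickly. Waiting works in both cases.

So here is the procedure. First, clone the gene with its native promoter and ribosome-binding site. Stay away from strong overexpression plasmids, which hold back even wild type in leaves.

Second, make two suspensions, one of complemented mutant plus wild type and one of empty-vector mutant plus wild type. Each is 1:1, at 5×10^4 cfu/ml in 10 mM magnesium chloride. Plate them so that you know what really went in.

Third, infiltrate 200 microlitres per leaf, with enough plants for three replicates on days 4, 7 and 14.

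Fourth, at each harvest, homogenize five 10-millimetre discs in one millilitre of the same solution. Plate dilutions with and without selection for the mutant, and subtract to get wild type.

Fifth, divide the mutant-to-wild-type ratio that came out by the ratio that went in. That's your competitive index. Then repeat the whole experiment.

Now, is a late index of 1 enough? No, because a mutant's defect can slip out of sight on its own. That is why the empty-vector mixture goes the full distance. And late rescue doesn't tell you that the first few days of growth were repaired.

So reserve the chamber for a fortnight, and call the mutant complemented when its day 14 index with the gene is significantly higher than its index with the empty vector.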